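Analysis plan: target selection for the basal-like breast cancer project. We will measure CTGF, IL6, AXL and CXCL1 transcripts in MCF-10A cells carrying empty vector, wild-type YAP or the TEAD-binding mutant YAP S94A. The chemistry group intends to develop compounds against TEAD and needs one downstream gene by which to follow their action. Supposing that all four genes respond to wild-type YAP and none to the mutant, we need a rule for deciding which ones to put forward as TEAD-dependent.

Candidates will be selected by their response to TEAD depletion with YAP kept wild-type. Failure with S94A will count only as evidence that the mutated region is needed, because that mutant also associates less with serum response factor (SRF). In MCF-10A, S94A fails to induce IL6 or mammospheres, yet TEAD depletion increases both in cells overexpressing wild-type YAP. Selection by the mutant alone would thus nominate a gene that rises when TEAD is lowered.

1. We will prepare four groups: empty vector with control shRNA, empty vector with TEAD shRNA, wild-type YAP with control shRNA, and wild-type YAP with TEAD shRNA. The TEAD shRNA will target TEAD1, TEAD3 and TEAD4 together.

2. Before interpreting any candidate, we will confirm that CYR61 and ANKRD1 fall with knockdown in the YAP-overexpressing cells. These are cleaner markers of TEAD activity than CTGF, which also depends on SRF.

3. We will compare the two empty-vector groups to look for baseline shifts. TEAD can suppress IL6 without binding YAP, so a rise after knockdown need not reflect the YAP–TEAD complex.

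4. For each gene, we will compare the two YAP groups directly, then assess induction against the empty-vector group carrying the same shRNA.

5. We will classify each gene separately. Mutant and knockdown agree for CTGF in these cells, but that agreement does not validate the mutant for AXL or CXCL1. Any gene that YAP still induces after knockdown will not be called TEAD-dependent on the strength of S94A.

The mismatch is known for overexpressed YAP in MCF-10A, and its extension to endogenous YAP levels is not established. We will therefore state the cell line and expression conditions with each assignment. The shortlist sent to the chemistry group will contain only genes whose induction is lost on confirmed TEAD depletion.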